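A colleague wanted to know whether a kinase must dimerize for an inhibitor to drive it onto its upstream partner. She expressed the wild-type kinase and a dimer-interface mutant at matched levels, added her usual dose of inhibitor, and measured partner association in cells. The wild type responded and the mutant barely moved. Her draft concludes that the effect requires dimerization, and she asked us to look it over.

A flat response can arise because dimers are lost or because less drug is bound. Interface mutations can weaken binding severalfold from outside the pocket, so matched expression cannot justify her conclusion.

She should first measure each compound's binding to both purified proteins by tracer displacement, using each protein's own tracer Kd: Ki = IC50 / (1 + [tracer]/Kd). Protein must stay well below the IC50. If the mutant binds more weakly, her result is confounded and she should extend the doses. Her claim gains support only if binding is preserved and cellular dimers are eliminated.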